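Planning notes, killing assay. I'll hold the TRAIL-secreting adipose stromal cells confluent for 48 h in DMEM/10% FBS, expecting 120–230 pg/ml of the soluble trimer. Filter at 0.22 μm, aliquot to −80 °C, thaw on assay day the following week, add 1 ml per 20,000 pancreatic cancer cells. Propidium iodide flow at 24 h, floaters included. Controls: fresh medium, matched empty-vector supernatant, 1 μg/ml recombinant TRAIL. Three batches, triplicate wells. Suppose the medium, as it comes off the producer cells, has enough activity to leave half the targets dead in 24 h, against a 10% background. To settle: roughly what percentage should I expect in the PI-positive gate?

The only steps between harvest and the targets are filtration, about a week at −80 °C and one thaw. Could freezing cost enough activity to matter? TRAIL has to stay trimeric, and at 120–230 pg/ml in plain buffer I would worry about losses to ice surfaces and tube walls. Here, though, 10% FBS supplies roughly 3–4 mg/ml of protein, more than ten million times the mass of TRAIL. That carrier occupies those surfaces, and limits binding to the filter as well. Substantial inactivation would be more plausible with repeated thawing or prolonged warm storage, and single-use aliquots avoid both.

Even allowing a 10–20% loss of activity, a roughly proportional response would only trim the 40 points of TRAIL-dependent death to 32–36, giving 42–46% in total. That is comparable to ordinary variation between batches.

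Collecting floaters keeps detached dead cells in the count, and PI is read at the same 24 h for which the killing is specified. The half that die already include the background, so I should not add another 10%. Fresh medium should read near 10%, as should empty-vector supernatant if the killing is due to TRAIL, while recombinant TRAIL will confirm that the targets respond.

I should expect roughly 50% of cells in the PI-positive gate, about 40 percentage points above background.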